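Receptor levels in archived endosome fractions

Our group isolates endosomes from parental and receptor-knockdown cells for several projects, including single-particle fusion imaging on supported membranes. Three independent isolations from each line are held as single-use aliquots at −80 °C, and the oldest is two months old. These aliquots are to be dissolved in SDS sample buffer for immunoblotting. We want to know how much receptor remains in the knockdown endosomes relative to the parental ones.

Immunoblot signals arise when antibodies recognize proteins that have been solubilized, separated and transferred. Freezing is a concern when endosomes must instead spread into planar membranes, which can then be malformed and dock virus without supporting fusion. Material for that purpose stays at 4 °C and is used within two weeks. These aliquots go into SDS and never have to form a bilayer, so use them as usual.

1. Thaw one aliquot per isolation on ice, because keeping samples cold limits proteolysis.
2. Mix well and measure total protein, so that equal amounts can be loaded.
3. Add sample buffer and run both cell lines on the same gel, so that they share transfer and exposure conditions.
4. Quantify receptor bands within the linear range and divide by each lane's total-protein stain, which corrects for uneven loading.
5. Divide each knockdown value by its matched parental value, and report the mean and spread, since the isolations are the biological replicates.

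There is no need to replace the frozen stocks or test their fusion activity.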